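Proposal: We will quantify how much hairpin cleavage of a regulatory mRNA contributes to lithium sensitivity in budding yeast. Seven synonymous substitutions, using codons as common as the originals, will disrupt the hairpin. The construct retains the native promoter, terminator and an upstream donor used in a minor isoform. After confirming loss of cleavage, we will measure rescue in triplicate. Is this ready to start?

Review: Slower translation from rare codons is the usual objection, but you have matched codon usage. My concern is that the design treats a change as neutral because it is neutral in one code. A transcript carries several overlapping codes, and an edit harmless in one can spell disposal in another.

With that donor retained, a newly formed acceptor would let the spliceosome remove part of the coding region, probably committing the RNA to decay. Rescue would shrink, and you would assign cleavage too small a share of the sensitivity.

Please revise before starting, since synonymous substitutions can abolish cleavage completely and still destabilise a message by creating a 3′ splice site. Search the edited region for new acceptors, especially behind a plausible branch point and pyrimidine-rich tract, and recode around them. Include a short in-frame tip deletion, shown to be functional and uncleaved. Test whether disabling the donor lifts the substitution to the deletion's level, with donor-only and deletion-plus-donor controls because native splicing will also be lost. If RT-PCR finds no added junctions and the two alleles agree, either will serve.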